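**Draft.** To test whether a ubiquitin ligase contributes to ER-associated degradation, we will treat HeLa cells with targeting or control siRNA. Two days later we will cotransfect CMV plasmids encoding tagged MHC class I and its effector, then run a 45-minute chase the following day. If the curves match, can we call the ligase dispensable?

**Comments.** You would be inferring normal regulation from an overproduced protein, and excess tends to flatten differences. Hepatitis B core mutants, for instance, can look more normally located when given ample polymerase, possibly because it traps them. Here, excess class I could persist in both samples, falsely clearing the ligase.

Matching curves would thus be inconclusive. CMV-driven class I can remain largely stable despite abundant bound effector, probably because endogenous degradation factors saturate.

1. Move class I to the weaker SFFV U3 promoter.
2. Test 50 to 500 ng per well in six-well plates at constant total DNA, keeping the lowest reliably quantifiable dose.
3. Then titrate the effector.
4. Confirm clear decay with control siRNA before interpreting the knockdown.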